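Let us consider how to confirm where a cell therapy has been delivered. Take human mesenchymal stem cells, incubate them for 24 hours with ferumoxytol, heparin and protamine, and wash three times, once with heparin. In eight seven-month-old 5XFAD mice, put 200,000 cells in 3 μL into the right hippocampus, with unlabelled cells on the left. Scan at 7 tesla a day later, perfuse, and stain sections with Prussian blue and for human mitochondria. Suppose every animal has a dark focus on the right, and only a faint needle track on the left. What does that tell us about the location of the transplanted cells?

The scan detects iron, whichever cell holds it, so we might ask whether host microglia or macrophages have taken up the label. To mislead us about location, they would have to acquire most of it and carry it away from the graft. One day allows little time for that, and any early uptake would occur within the deposit itself. The faint track on the left also shows that injection injury and unlabelled cells produce little signal. We can therefore read the dark focus as marking where the cells were delivered in the right hippocampus, and we expect Prussian blue and human mitochondrial staining to overlap there, confirming their placement.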